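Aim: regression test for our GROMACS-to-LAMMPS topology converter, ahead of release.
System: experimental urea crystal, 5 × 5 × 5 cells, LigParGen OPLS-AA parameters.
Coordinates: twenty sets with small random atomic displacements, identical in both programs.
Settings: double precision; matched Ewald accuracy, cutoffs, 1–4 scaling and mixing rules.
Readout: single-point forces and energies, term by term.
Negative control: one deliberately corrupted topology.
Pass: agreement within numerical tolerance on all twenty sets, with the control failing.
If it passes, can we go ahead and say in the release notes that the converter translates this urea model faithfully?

The main way a crystal could flatter a converter is through symmetry. At ideal lattice positions some force components cancel, and planar urea sits where its torsions and impropers may contribute almost nothing, so a mistranslated term could hide. Your random atomic displacements remove that shelter by moving atoms out of plane and making equivalent sites inequivalent. With 250 molecules in each of twenty sets, you sample five thousand distorted geometries.

Small displacements do leave most of each torsional rotation unexplored. However, these are short analytic cosine series, and a wrong coefficient, sign or atom ordering will generally change the energy or forces near planarity too. Double precision makes small discrepancies visible, and comparing term by term stops a large electrostatic contribution from burying them. A full torsion scan would add little for this model.

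On the nonbonded side, the crystal supplies contacts among all the atom types over many distances, and urea has hydrogen–oxygen and hydrogen–nitrogen 1–4 pairs to exercise the electrostatic scaling. If the hydrogens have zero Lennard-Jones parameters, the corresponding 1–4 scaling goes untested, but it then has no effect on this model either. The box is about 2.3 nm along its shortest side, enough for a usual 1.0 nm cutoff, and your matched settings remove the ordinary causes of spurious disagreement.

Whether LigParGen parameters reproduce real crystalline urea has no bearing on the translation. Both programs evaluate identical coordinates without dynamics, so even a model that would melt the crystal should give matching numbers. The corrupted topology covers the remaining worry that the comparison might pass regardless of its input, for instance by reading the same output twice.

Your proposed wording is also the right size for the evidence, since it names this urea model and makes no promise about other molecules or functional forms. If all twenty sets agree and the control fails, go ahead and say in the release notes that the converter translates it faithfully.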